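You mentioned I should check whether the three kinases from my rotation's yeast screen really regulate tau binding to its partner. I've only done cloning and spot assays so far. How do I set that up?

Start in yeast, comparing each kinase with a kinase-dead version, since that needs only the cloning and spotting you already know. I'm assuming your screen was a two-hybrid with the kinase expressed as a third protein.

Make each dead version by site-directed mutagenesis, using a published mutation where possible, usually the catalytic lysine to arginine or the catalytic aspartate to asparagine. Sequence the whole insert. Transform tau and its partner with active kinase, dead kinase or empty vector. Also test each kinase with tau alone and partner alone, keeping the other vector empty, to catch autoactivation. An unrelated interacting pair will reveal general effects on the reporter.

Take three independent colonies per combination, adjust to an OD600 of 0.5, and spot 5 µl of tenfold dilutions. Use one plate selecting only for the plasmids, which reveals kinase toxicity, and reporter plates lacking histidine with 0, 1, 5 and 10 mM 3-AT. Grow at 30 °C and photograph on days three and five. If the kinase is under a MET25 promoter, leave out methionine to induce it, provided your strain can grow without it.

A change with only the active kinase suggests phosphorylation matters. If both versions do it, suspect bridging or competition. Where both promote the interaction, keep the kinase as "phosphorylation undetermined", since holding the two proteins together may give full growth and hide an effect of phosphorylation. Ask a labmate to help with a western blot to check that the proteins are at similar levels across strains. Yeast kinases also phosphorylate tau, so your baseline isn't unphosphorylated.

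Take every kinase with a reproducible, specific effect, including the undetermined ones, into HEK293T cells, with someone experienced alongside. Transfect tagged tau, partner and active kinase, dead kinase or empty vector, about 2 µg total per well of a six-well plate. Lyse after 24 to 48 hours with protease and phosphatase inhibitors, immunoprecipitate tau and blot for the partner, including inputs and a no-tau control. Compare partner recovered per unit of tau across three experiments. Also compare phosphorylation per unit of tau with a phosphoprotein gel stain, though this can miss one site among tau's many. Pursue a kinase whose active form raises phosphorylation and binding above both controls, even if its dead version gave growth in yeast. If your lab has purified proteins, a pull-down after kinase treatment with and without ATP is the better test of a direct effect.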